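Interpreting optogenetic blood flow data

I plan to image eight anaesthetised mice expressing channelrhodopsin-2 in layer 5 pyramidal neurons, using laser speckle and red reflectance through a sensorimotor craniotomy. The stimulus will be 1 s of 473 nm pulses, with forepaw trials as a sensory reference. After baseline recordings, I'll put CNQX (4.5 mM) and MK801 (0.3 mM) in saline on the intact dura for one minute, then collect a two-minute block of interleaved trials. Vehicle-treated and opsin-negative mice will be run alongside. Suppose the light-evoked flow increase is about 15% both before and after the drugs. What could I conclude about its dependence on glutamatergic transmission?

Speckle reports moving red cells, mostly near the surface, without telling you where the signal to dilate began. Dilation initiated in deep cortex can travel up penetrating arterioles, so an unchanged 15% is also what you would see if the response needed synapses that the drugs had not reached.

That is a serious possibility with this timing. Layer 5 lies roughly 500 to 800 µm down. With an effective diffusion coefficient of roughly 3×10⁻⁶ cm²/s, molecules typically spread about 200 µm in one minute and 300 µm by the end of your block, even without dura in the way. Your high concentrations help the leading edge, but the dura, binding and clearance all work against it, and MK801 also needs channels to open before it blocks them. Deep transmission will probably remain substantially intact.

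The forepaw trials help, but only so far. A surviving forepaw response would show that blockade is inadequate, while its loss would not prove that layer 5 was blocked. Direct effects of light on vessels could also give a drug-resistant signal, but your opsin-negative mice cover that. Neither they nor the vehicle group test penetration.

You could therefore conclude only that the response survived this brief application, which leaves its dependence on glutamatergic transmission unresolved. Keep the drugs on for roughly 30 to 60 minutes, preferably with the dura opened, and confirm with a layer 5 electrode that synaptic responses are gone while direct light-evoked firing persists. If the 15% then remains, and is absent without opsin, you can call it largely independent of local AMPA/kainate and NMDA transmission, though metabotropic receptors remain untested.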